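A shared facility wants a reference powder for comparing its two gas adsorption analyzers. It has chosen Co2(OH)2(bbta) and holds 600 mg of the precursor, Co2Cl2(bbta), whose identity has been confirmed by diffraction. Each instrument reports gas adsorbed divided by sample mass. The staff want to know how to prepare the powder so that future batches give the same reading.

With nonporous mass fraction w, measured uptake ≈ (1 − w) × true uptake. The published KOH preparation can raise w by forming Co(OH)2, probably because concentrated hydroxide extracts cobalt. Hydroxide should therefore be scarce but continually replenished. For 1 M ammonia, [OH⁻] ≈ √(Kb × C) = √(1.8 × 10⁻⁵ × 1) ≈ 0.004 M.

Removing chloride then requires volume and repetition: three fresh, 24-hour, room-temperature soaks in 1 M aqueous ammonia, each at 1 mL per mg. Outcomes differ among laboratories, so verify each batch by diffraction and elemental analysis.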